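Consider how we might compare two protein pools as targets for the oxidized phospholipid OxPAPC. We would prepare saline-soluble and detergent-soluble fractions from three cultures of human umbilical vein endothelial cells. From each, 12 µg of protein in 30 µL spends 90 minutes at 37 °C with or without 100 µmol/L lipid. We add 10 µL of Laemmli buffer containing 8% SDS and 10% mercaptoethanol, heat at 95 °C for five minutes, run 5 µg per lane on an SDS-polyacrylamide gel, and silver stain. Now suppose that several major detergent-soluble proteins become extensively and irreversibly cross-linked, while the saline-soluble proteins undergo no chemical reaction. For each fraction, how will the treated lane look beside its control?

Each reaction contains 3 nmol of OxPAPC, roughly 2.4 µg, beside about 0.24 nmol of protein, assuming an average mass of 50 kDa. That is about twelve lipid molecules per polypeptide. Only some of the oxidized species can cross-link, but a few bridges per chain suffice, so extensive reaction of several major proteins is compatible with the supply.

Free lipid carried into the gel could conceivably shift or smear unreacted proteins, making the saline fraction look modified. To do so, it would have to compete appreciably with SDS. The sample buffer supplies 800 µg of SDS, roughly 2.8 µmol, which is a nearly thousandfold molar excess over lipid, while coating the protein consumes only about 17 µg. After heating, noncovalently associated lipid will therefore be dispersed in SDS micelles. The roughly 1 µg loaded per lane should travel near the dye front, where it might stain slightly without disturbing the resolved bands.

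Heating with mercaptoethanol, at a final 2.5% or roughly 350 mmol/L, will break disulfides and may release reversible adducts, but the cross-links here are irreversible. The thiol also exceeds the lipid by a few thousandfold, so it should suppress new reactions as the proteins unfold. Silver saturation could hide a small loss from a strong band, but a major protein contributes roughly 50 to 250 ng against a detection limit near 1 ng. Extensive conversion should give visible depletion and readily detectable products.

The treated detergent-soluble lane will therefore show several weakened or missing major bands, with new material higher up as bands or a smear, and possibly in the well or at the top of the resolving gel. Its unreacted proteins will stay in place. The treated saline-soluble lane will look essentially identical to its control, apart from possible staining at the dye front.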